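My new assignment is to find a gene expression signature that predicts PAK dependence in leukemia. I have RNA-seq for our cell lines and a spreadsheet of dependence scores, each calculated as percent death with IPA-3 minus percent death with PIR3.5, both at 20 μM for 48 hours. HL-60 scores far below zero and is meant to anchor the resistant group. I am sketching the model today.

That negative score means the control outkilled the inhibitor, so my signature could end up predicting PIR3.5 toxicity. I will compare raw PIR3.5 death with vehicle in every line and withdraw scores wherever it is substantial. Those lines remain unclassified, since control toxicity cannot explain IPA-3's action. Other low scores might reflect poor accumulation. I will request one-hour cytometry of unstained cells at matched density (405 nm excitation, 450 nm emission) and calculate (treated mean − untreated mean) / diameter³. Modeling waits until an unrelated inhibitor or verified depletion supports the labels.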